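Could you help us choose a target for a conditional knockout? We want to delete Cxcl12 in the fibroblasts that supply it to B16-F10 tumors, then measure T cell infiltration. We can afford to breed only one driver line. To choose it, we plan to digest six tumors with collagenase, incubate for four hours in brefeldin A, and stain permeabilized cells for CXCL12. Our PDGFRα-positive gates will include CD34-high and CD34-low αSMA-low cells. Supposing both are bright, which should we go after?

Most people would pick the brighter gate, or seek a driver covering both. That could commit your breeding budget on the strength of protein whose source you haven't identified. In these digests both subsets do stain strongly, but most of the CD34-low αSMA-low signal is on the cell surface, while Cxcl12 transcript is enriched in CD34-high cells. Deleting a gene removes a source only where the gene is expressed, so settle that first.

1. At the end of the brefeldin A incubation, divide each tumor's suspension in half.
2. Stain one half for CXCL12 while it is cold and intact. Wash out the antibody before fixing and permeabilizing for αSMA, so that you can draw the same gates.
3. In the other half, apply the same CXCL12 antibody after permeabilization.
4. Give each half a matched background control and exclude dead cells. An isotype cannot replace step 2, because it says nothing about location.
5. Compare the halves within each gate, and flag subsets whose surface staining accounts for most of their brightness.
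6. Obtain transcript evidence for each subset. Single-cell RNA sequencing of unfixed digest suits this job because it reads Cd34, Acta2 and Cxcl12 together. If you can sort the subsets with usable RNA, qPCR beside a known producer also works.
7. Shortlist the subsets with ample transcript, including any flagged ones. Record flagged subsets that lack this support as having surface-associated CXCL12.

Avoid justifying the choice by saying that CD34-low αSMA-low cells merely collect their neighbors' chemokine. They may, but they could also be retaining their own.

Make CD34-high fibroblasts your leading target, and order the line once your transcript data agree. Broaden it to cover CD34-low αSMA-low cells only if their own transcript level warrants it.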